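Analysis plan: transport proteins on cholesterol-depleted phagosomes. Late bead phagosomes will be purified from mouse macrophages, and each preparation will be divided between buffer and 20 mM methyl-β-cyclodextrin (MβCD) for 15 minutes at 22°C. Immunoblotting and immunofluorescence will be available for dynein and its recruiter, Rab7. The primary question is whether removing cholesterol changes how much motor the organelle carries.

A quick dynein/Rab7 ratio could report a doubling of motor that never occurred. This treatment removes about half the Rab7 and flotillin, while dynein stays bound and becomes less clustered, although small losses cannot be excluded. Because results differ between labs, we will test this pattern in our own material.

The primary outcome will be dynein per phagosome. We will count phagosomes after the final wash and load equal numbers in each lane. For each independent preparation, we will calculate retention as treated signal divided by mock signal, separately for dynein and Rab7. We will summarize each protein with a confidence interval across preparations, which will show how large a dynein loss could have escaped detection.

Both proteins will also be imaged on individual phagosomes. We will accept the measurement when images and blots agree on which proteins fall.

If both decline, we will conclude that motor is lost along with its recruiter. If only Rab7 declines, we will report no detectable dynein loss per phagosome and go on to examine the motor's arrangement and activity.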